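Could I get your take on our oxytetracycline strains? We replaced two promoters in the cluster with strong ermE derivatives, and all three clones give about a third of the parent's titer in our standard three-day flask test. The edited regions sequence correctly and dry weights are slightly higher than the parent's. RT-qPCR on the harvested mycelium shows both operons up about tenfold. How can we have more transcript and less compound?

Transcription may not have been limiting, and your promoters have probably changed the pathway's balance or timing.

- Imbalance is my first bet: two boosted operons outrun the remaining enzymes, diverting intermediates into shunt products. Look for new peaks by LC-MS, and use weaker promoters if you find them.
- Day three may be too early. Even strong ermE derivatives can delay and prolong production, which would fit your extra biomass, and RNA at harvest can't show when expression began. Compare titer and transcripts with the parent's every 12 hours for two days, then daily through day seven, including unedited operons. If the clones catch up, harvest later. If expression is out of step with precursors or the other enzymes, use a better-timed promoter.
- Resistance or export may lag, although good growth argues against toxicity. Check otrA and otrB, and add copies if expression is low.

Start with your existing chromatograms, and run the time course before rebuilding. The fallback is to keep the native promoters and modestly overexpress the activator otcR, which raises the biosynthetic operons together.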